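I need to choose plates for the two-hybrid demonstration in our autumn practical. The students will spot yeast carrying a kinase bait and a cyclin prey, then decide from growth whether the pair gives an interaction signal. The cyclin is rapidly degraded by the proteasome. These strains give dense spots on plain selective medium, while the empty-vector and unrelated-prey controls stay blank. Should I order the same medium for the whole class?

A short-lived prey makes me think of interactions that growth assays miss. If this pair were negative, I would retest with MG-132, DMSO and SDS before believing it. But these strains already grow densely under selection, and the controls are clean. However fast the cyclin disappears, it isn't preventing a readable signal, so there is no negative to investigate. I'll order the same plain selective medium, add ordinary growth-control plates, and have every student spot both negative controls beside the test pair.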